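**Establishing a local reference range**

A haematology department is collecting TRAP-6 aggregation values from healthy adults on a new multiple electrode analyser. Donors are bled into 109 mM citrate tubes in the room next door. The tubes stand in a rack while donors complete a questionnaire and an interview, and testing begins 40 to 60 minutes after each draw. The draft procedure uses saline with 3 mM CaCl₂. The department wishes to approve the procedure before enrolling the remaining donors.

The draft procedure is suitable. The diluent for citrated blood should be chosen from the time elapsed since collection, and the circumstance that argues against calcium is testing almost immediately. At around five minutes, a calcium-containing diluent yields a TRAP response some 30% below its eventual level. Plain saline has no comparable lag and appears to perform better at that point, although the supporting evidence is narrow and the cause unexplained.

Having donors next door does not make these samples fresh. Each tube has stood for at least 40 minutes, which places it within the preferred window of 30–120 minutes. Calcium then has its expected effect, partly replacing what citrate has bound and modestly increasing aggregation. The department has no reason to change diluent or lengthen the wait.

The measurement proceeds in the standard way.

1. Enter the times of collection and testing in the sample record.
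2. Bring 154 mM NaCl containing 3 mM CaCl₂ to 37 °C.
3. Pipette 300 µL of this solution and 300 µL of whole blood into the cell.
4. Allow three minutes of incubation at 37 °C.
5. Start aggregation with 20 µL of 1 mM TRAP-6, which gives 32 µM in the cell.
6. Follow the trace for six minutes and report the area beneath it.

Once enough donors have been tested, the reference range is derived as usual, conventionally from the 2.5th and 97.5th percentiles. It should be issued with a statement of the tube, diluent, agonist and testing interval, and later samples should be handled to match. A range from healthy donors does not itself establish a decision threshold for antiplatelet treatment or a platelet disorder. Any established clinical threshold must be used under the conditions in which it was validated.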